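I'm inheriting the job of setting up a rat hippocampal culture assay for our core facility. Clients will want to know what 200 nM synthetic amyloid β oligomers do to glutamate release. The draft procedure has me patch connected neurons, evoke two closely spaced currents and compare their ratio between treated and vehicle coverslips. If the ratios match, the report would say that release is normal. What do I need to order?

I need a pHluorin vesicle reporter first. In rat hippocampal cultures, 200 nM oligomers increase exocytosis, and I can't count on the ratio to show it. It comes through AMPA receptors, which can desensitize or saturate, and in mouse slices low doses can raise release without shifting it.

I'll express the reporter in sister cultures, apply oligomers or vehicle for equal times, and deliver identical stimulus trains. For each bouton I'll subtract baseline and divide the evoked rise by the total pool signal revealed with ammonium chloride. Excitatory boutons need identifying, because exocytosis at cultured inhibitory terminals is unchanged and would dilute the effect.

Patching can provide support, with 100 µM cyclothiazide in both groups to inhibit desensitization and time-matched coverslips without it.

Labs and doses give different results, and release can fall at 400 nM, so my first run must establish our direction. I expect a larger signal than in vehicle. I'll order the reporter and rewrite the procedure so that reports state the imaged change at excitatory boutons, measured without cyclothiazide.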